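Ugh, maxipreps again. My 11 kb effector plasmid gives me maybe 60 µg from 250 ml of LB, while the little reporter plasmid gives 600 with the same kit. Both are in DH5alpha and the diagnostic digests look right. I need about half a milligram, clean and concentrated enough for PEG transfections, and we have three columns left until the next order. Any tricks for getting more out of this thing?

A low-copy backbone is my bet, so check the origin before using another column.

1. If it's low copy, use 500 ml to 1 liter per column, scaling up all three lysis buffers. At your current yield, you need just over 2 liters total.
2. For a pBR322-type origin without chloramphenicol resistance, amplify overnight with 170 µg/ml chloramphenicol, added around OD600 0.6.
3. If it's pUC, suspect insert burden. Grow a fresh transformant at 30°C, replacing any ampicillin with carbenicillin.

Miniprep a few milliliters first to predict the yield. Elute the maxi with buffer warmed to 50 to 65°C, which helps larger plasmids, then precipitate and dissolve at 1 to 2 µg/µl. If you're still short, gravity anion-exchange columns can be re-equilibrated and reused for the same plasmid.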